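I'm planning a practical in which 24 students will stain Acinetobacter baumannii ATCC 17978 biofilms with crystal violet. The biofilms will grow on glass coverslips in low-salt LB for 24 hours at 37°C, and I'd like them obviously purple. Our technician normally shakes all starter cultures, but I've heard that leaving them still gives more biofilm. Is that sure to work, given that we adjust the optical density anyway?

Yes. With this strain and these conditions, a static starter gives much more biofilm than a shaken one.

To see what adjusting the density achieves, follow the reading back to its source. Absorbance minus the blank measures retained dye, which reflects the biomass on the glass. That biomass grew from an inoculum with both a density and a culture history.

Dilution sets the density:

starter OD600 × starter volume = 0.05 × final volume

Therefore, starter volume = 0.05 × final volume ÷ starter OD600. For 100 mL from a starter reading 1.0, use 5 mL of starter and 95 mL of low-salt LB.

History appears nowhere in that equation, and its effect survives the dilution. Two students with equally turbid inocula could thus get very different staining, and mistake a starter difference for a treatment effect. You have to fix the history separately.

Ask your technician to grow one LB starter for 24 hours at 37°C without shaking. Mix it, dilute it as above, and supply every student's wells, controls included, from that bottle.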